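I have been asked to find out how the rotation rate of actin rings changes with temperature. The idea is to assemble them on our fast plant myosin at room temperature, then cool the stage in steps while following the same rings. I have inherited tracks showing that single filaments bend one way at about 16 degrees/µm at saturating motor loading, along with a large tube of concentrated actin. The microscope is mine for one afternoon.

Before I can measure any rates, I need settled rings early in the session. My instinct is to use that actin generously to get more collisions. But filaments start out streaming along the filling direction, and crowding apparently keeps them from peeling away into rings. I could wait half an hour and still have nothing to cool.

So I'll aim for roughly 15 filaments/µm², around where collective movement starts. I'll bind 2.4 µM filamentous actin with a little tracer in ATP-free buffer, rinse, and divide the tracer count by both field area and tracer fraction. Only then does ATP go in. That target may not transfer exactly to our preparation, so I'll dilute and check my rinse if streams linger, or load more if I see only lone circlers.

Our curvature suggests rings at least 115/16, or about 7 µm, wide. I'll watch under dim light for 15–20 minutes and choose stationary rings turning the expected way after minute ten. Otherwise I might blame cooling for the loss of a young ring that would have dissolved anyway.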